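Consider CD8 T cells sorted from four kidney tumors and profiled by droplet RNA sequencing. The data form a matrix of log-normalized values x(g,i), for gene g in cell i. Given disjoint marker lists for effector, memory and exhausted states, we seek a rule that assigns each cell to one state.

Each measurement combines a gene's pooled mean with a cell's biological and sampling deviation: x(g,i) = μ(g) + d(g,i). Subtracting controls therefore leaves an offset, μ(g) − μ(controls). Under `score_genes`, wide bins make this large for abundant markers, so one list can win everywhere.

Adjusted Neighborhood Scoring, the sensible default, nearly cancels it. Rank genes by μ and discard markers among the top 50. Excluding the signature's genes, find each marker's window W(g) of 100 consecutive genes averaging closest to μ(g). Then choose the state maximizing:

S(i) = mean over markers of [x(g,i) − mean expression of W(g) in cell i].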